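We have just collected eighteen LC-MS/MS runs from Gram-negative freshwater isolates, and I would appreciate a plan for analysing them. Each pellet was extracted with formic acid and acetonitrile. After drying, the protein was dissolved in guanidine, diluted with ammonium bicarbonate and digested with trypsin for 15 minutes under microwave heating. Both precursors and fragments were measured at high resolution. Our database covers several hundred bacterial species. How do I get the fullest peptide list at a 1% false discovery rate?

The setting likely to matter most is the number of missed cleavages. The usual two or three assumes that trypsin nearly finished its work. With your preparation, long, incompletely cut peptides may be the majority, and the engine cannot match a sequence it never generates. Recovering them generally repays the larger search space many times over.

1. Export the m/z and charge of every precursor that was fragmented. Include the unidentified ones, since a list of matches reflects the restrictions of the search that made it.
2. Compute M = z × (m/z − 1.0073) and draw a histogram. Well-digested material lies mostly under 3,000 Da, while rapid digests can have half or more above it. High charges are another clue, but a mean near 3+ is no reassurance.
3. Set five missed cleavages and a maximum mass of about 6,000 Da. Raise the length and charge limits to cover your precursors, or those filters will discard the same peptides.
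4. Search several representative runs at each limit from two to five, with the same database, tolerances and false discovery rate. Expect five to yield two to three times as many peptides as two. Three is a poor compromise that can cost about a third of the list.
5. If the count is still growing, test six and beyond. Process all eighteen runs with the smallest value that approaches the plateau.
6. Verify that the additional peptides carry the additional uncleaved sites and stand well above decoy scores. View some large precursors' isotope envelopes, because their charges are more easily misassigned.

The expected gain rests on limited evidence and may differ with your software, so trust step 4 over my estimate. Protein counts need not grow in proportion. If the gain is large, work on the digestion next time. An hour at 50°C is an untested option that you could assess with the same histogram.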